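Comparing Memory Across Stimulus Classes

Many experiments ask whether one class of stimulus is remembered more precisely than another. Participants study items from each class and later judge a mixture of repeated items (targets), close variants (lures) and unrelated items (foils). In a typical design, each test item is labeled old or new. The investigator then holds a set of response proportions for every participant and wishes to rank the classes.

The telling detail is that a lure can be correctly labeled new without any memory of its original. Rejection rates thus blend retrieval failure with detection of change.

Provide a third response, "similar," under standardized instructions, and include foils from every class. Score each participant's discrimination per class as P(similar | lure) − P(similar | foil), and compare classes by repeated-measures analysis. The index P(new | lure) − P(new | target) should serve only as a link to older literature. The choice matters, because the two indices can order emotional and neutral material oppositely.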